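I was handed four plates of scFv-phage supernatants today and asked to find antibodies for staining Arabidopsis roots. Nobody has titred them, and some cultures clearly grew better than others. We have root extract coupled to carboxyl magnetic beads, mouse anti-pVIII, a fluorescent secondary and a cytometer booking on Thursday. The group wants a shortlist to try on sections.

I need one threshold to work across very different phage yields. If I rinse the beads before the primary, whatever sticks nonspecifically will still stain, and I could end up selecting productive cultures. So I should put the antibody in while the free phage are still there. That sounds wasteful, but they probably capture the surplus that would label stuck phage, and real binders can still show up.

I'll leave 100 µL of each supernatant with 40 µL of beads (about 200 ng protein) overnight at 4°C. Anti-pVIII goes straight in at 1 µg/mL for an hour's shaking at room temperature. Only afterwards will I pellet, wash once with PBS and apply secondary at 4 µg/mL.

I can't assume this transfers to roots, since it rests on a single system. Beforehand, I'll try both orders on phage without scFv across my expected titres and keep whichever gives the steadiest baseline. I'd like a known binder alongside to check for lost signal.

A geometric mean at least double the control average will earn a provisional place. Brightness also reflects yield, display and antigen abundance, so the sections will decide.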